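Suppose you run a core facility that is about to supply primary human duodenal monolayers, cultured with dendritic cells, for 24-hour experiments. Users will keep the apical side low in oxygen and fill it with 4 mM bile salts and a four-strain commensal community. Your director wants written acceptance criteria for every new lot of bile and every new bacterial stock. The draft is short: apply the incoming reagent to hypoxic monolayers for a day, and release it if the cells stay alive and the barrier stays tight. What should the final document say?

Accept or reject each lot on wells that contain both bile and bacteria. In these cultures, 4 mM bile by itself kills most cells within a day, though it is harmless in air. The commensals by themselves break the barrier. Put the two in together, and the cells live and the barrier holds. So you can see that the draft would have you throwing away perfectly good reagents.

Here is what you write instead. On one plate, under the users' oxygen conditions, set up triplicates with neither ingredient, bile only, bacteria only, and both added at the same time. Pair the incoming reagent with an accepted lot of its partner. At 24 hours, measure Lucifer Yellow permeability and do a live/dead stain, since a dead sheet of cells can look whole. Repeat that plate whenever the donor, community or bile recipe changes, as the protection might not carry over.

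Record the single-reagent wells, but give them no pass mark. If the wells with both match the wells with neither, release the lot.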